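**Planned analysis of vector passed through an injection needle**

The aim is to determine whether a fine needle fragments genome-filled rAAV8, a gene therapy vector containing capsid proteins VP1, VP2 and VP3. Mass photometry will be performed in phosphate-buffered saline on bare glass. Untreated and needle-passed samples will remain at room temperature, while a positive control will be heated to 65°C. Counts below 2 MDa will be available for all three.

Only the positive control is heated, so its background will differ. Above about 60°C these capsids stick to glass, suppressing the broad low-mass counts that unheated full rAAV8 gives even when ultracentrifugation finds no fragments. Heat can also liberate genomes near 0.7–1 MDa. We will therefore not scale damage against this control.

Histograms will include negative masses, which record particles detaching, and mirrored spreads will remain unassigned as suspected artifacts. Distinct positive peaks will be tested with and without nuclease. We will conclude that the needle fragments capsids only if ultracentrifugation confirms it.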